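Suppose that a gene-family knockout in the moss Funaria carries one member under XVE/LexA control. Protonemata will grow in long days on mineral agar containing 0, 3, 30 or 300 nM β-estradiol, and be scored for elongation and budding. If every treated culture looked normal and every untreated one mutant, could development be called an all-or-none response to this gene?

The claim concerns the shape of a transition, but no observation falls within it. A staircase and a single step are indistinguishable when only the bottom and top are seen. Here the whole change lies somewhere under 3 nM, so its abruptness could be greatly overstated.

In Physcomitrium, graded rescue can fit entirely below 1 nM, with distinct states a doubling apart. The cause is unknown, and Funaria must be tested directly. Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, recentring in twofold steps if necessary. Include 1 µM before asserting a plateau, and titrate down to 1 nM if it adds expression or rescue. Assign thresholds from elongation and budding, because transcript assays may miss low-dose differences and expression may stop short of the family's normal total.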